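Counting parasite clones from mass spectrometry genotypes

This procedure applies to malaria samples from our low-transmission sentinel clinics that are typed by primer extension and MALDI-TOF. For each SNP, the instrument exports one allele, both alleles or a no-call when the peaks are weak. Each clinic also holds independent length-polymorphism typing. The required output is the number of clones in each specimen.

1. In THE REAL McCOIL's categorical method, set maxCOI to the clinic's highest credible independent count. Generous bounds can give single-clone specimens very high estimates despite no heterozygous calls.
2. Keep M0 within that cap, because starting high may impair convergence.
3. Inspect specimens with many no-calls or minor-allele calls, since they are most susceptible.
4. Rerun with different caps and starts, because this guidance rests on simulations. Treat jumps in homozygous specimens as artifacts. Raise the cap when specimens reaching it have heterozygosity supporting more clones, or complex infections will stay hidden.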